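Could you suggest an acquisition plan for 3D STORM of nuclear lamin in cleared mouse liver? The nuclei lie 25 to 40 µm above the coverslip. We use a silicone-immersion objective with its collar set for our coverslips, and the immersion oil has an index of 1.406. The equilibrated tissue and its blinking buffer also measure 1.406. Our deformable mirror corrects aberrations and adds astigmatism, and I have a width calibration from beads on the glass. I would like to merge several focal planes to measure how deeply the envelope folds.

Use your usual astigmatism setting and your coverslip calibration throughout the stack.

A fixed setting becomes unreliable when the sample and immersion indices differ, as with glycerol-mounted tissue under standard oil. Spherical aberration then accumulates with depth, and the higher orders that the mirror leaves behind make the spots too round. In that situation, you would simulate the point spread function and raise the astigmatism with depth to hold the calibration curve constant.

Your tissue and immersion oil are both at 1.406, however. The mismatch path error is proportional to √(ns² − NA²ρ²) − √(ni² − NA²ρ²), where ns and ni are those two indices and ρ is normalized pupil radius. It is therefore zero at every depth, and you can proceed normally.

1. Let the sample and objective reach the temperature at which you set the collar, and check that the mirror starts from its system correction.
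2. Confirm your bead curve by stepping through focus with the usual astigmatism and plotting the width difference, wx − wy, against z.
3. Move to a nucleus and optimize the mirror on blinking molecules, since local tissue structure can still distort the wavefront.
4. Add the same astigmatism that you used for the beads. Confirm that spots stretch in perpendicular directions above and below focus.
5. Make a few known stage steps and check that fitted z moves by the same distance. Matched indices need no focal shift scaling.
6. Record planes spaced so that their usable z ranges overlap, for example by about half.
7. Assign z from the bead curve, correct drift, and merge the planes using their stage positions.

Before measuring the folds, check that stretches of envelope shared by neighbouring planes coincide. If the deepest nuclei give few localizations, look at the background fluorescence, which extra astigmatism would not reduce.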